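A value entered as known passes its error to the values being estimated.

In forensic DNA analysis, the MaSTR program is told how many people contributed to a mixture. Enter one too many and its Simple likelihood ratio can support including a non-contributor, probably because the surplus component gives that person more ways to match across markers.

In lifetime microscopy, protein association is calculated from how far a tag's fluorescence lifetime falls below a reference. Some mutations shift the baseline, for reasons unknown. Reusing the wild-type reference then hides or exaggerates association. Both analyses return a plausible number that partly reflects an input.

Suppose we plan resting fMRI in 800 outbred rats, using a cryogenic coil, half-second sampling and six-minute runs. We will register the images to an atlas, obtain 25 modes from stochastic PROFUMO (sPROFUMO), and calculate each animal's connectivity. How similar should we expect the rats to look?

The entered value is 25, and the estimates exposed to it are the connections. Unlike a baseline lifetime, it can't be measured in a control, and unlike the forensic count, it is more likely too low. If separate signals are pooled into one time course, spurious edges may make the rats look misleadingly dissimilar.

Such pooling is the likely reason why large human cohorts show sparser, far more consistent sPROFUMO connectivity at 100–150 modes than at 25, even in short runs. The bigger fits supplement broad networks with overlapping subcomponents. Test whether rats follow suit.

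1. Fit 25, 100 and 150 modes.
2. Count non-empty, non-artefactual modes for the group and each rat. Classic PROFUMO can remove all but about 40, and sPROFUMO does not ensure survival.
3. Keep broad and added modes, and compute Tikhonov-regularised partial correlations, starting at 0.01.
4. Apply z = atanh(r), correlate upper triangles between rats, and compare agreement across fits.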